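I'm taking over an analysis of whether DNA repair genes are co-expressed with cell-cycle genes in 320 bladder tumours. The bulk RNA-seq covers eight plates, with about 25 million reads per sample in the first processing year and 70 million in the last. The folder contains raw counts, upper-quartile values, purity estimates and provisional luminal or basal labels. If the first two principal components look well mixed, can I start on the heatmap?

Not yet, because individual genes can depend on library size while those components look fine. Upper-quartile scaling adequately corrects only genes whose counts are proportional to it. With periods this different, I should expect both spurious correlations and missing ones.

I'll go back to log raw counts and use RUV-III, which subtracts library-size and batch variation gene by gene. The essential job is making pseudo-replicates. On each plate I'll average the luminal tumours and, separately, the basal ones, provided there are at least two or three. Averages with the same label become replicates across plates. Provisional labels will do unless they're mostly wrong.

I don't want purity driving this heatmap, so I'll also pair the average of each subtype's three purest tumours with that of its three least pure, across the cohort. My control genes must reflect unwanted variation but little biology.

For several factor counts, I'll examine each gene's Spearman correlation with raw library size. The heatmap gets drawn from a version where those correlations shrink and luminal and basal tumours remain distinct.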